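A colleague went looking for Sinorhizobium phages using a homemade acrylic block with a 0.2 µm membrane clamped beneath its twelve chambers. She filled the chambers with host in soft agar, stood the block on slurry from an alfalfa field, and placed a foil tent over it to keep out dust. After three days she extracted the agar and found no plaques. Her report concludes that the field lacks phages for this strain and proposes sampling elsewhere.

That conclusion is premature. Loosely covered chambers can lose liquid despite touching slurry, which can wipe out recovery from soft agar. She should repeat with adhesive PCR film pressed around every chamber's rim, inside a lidded tray wrapped with Parafilm. Phages need no evaporative flow to enter, and sealed aerobes can still support enrichment. Because her device is unvalidated, she should first confirm that a known phage, spiked underneath at 10^6 PFU/mL, amplifies well beyond that concentration. If the agar shrinks, the seal needs fixing before any negative counts.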